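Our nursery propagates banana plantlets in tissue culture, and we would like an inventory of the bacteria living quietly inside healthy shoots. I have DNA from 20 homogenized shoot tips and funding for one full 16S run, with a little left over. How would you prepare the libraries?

Spend the spare money sequencing a pilot with chloroplast-discriminating V5–V7 primers, excising the bacterial band below the mitochondrial one. Ordinary primers would mostly read banana organelles. Even this approach performs inconsistently across labs, sometimes clearing host reads and sometimes leaving over 90%, so classify what comes back.

If little banana remains, proceed. Otherwise, supplement the first PCR with banana-specific blocking oligos, capped with 3′ C3 spacers, against the rRNA gene of each persisting organelle. Resequence with and without them to check bacterial gain and taxon loss before the full run.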